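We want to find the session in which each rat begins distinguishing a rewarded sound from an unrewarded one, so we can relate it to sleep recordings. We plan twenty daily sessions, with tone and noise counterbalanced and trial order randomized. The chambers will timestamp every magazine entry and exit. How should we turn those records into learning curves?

Many would worry that the rats could learn the trial sequence, but randomizing it removes that shortcut. The harder problem is that you're following a quantity whose outward form can change while you watch. A measure sensitive to just one form then mixes up how much there is with how it appears. An assay for a starch-based plasma substitute has this trouble: it detects only unmodified units, and reads low as the circulating material becomes richer in modified ones, probably through selective clearance.

If you chose magazine time alone, a rat that first discriminates by arriving sooner, and only later by waiting, would seem to learn late. You'd then examine the wrong day's sleep. A switch from waiting to brief visits could even resemble forgetting.

Rats trained alike differ in whether entries, time or latency reveals their learning, and the answer can shift across sessions, so calculate all three for every trial. Reverse latency by subtracting it from cue duration, give inactive trials zero, and fix a rule for rats already inside at onset. Z-score each measure within each rat, keeping cues and sessions pooled. Run a separate principal component analysis for each animal, without cue labels, and orient the first component toward approach. Plot its mean by cue and session. Because it can also pick up general drift, date learning from the separation between cues, and publish the three raw curves with it.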